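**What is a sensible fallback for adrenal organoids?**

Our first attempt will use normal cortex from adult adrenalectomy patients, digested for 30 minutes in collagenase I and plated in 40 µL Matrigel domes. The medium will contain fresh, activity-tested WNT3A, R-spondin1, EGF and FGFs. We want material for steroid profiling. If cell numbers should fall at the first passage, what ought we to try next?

**Best answer**

Most people would blame stale growth factors, but yours will be fresh and tested.

That leaves the physical arrangement, in which cells are fixed in place and expected to build from there. A vigorous stem cell can do this. Cells with few divisions in them make tissue by coming together, and surrounding them with gel probably interferes, however good the medium.

The adult adrenal cortex yields this second sort. Its cells grow adherently in Matrigel and most fail to come through passaging, so the drop you describe is likely. Chasing it with more WNT3A could cost you several donors.

Try leaving out the matrix, and preferably do so from the first specimen. Though the evidence comes from only one laboratory, these cells self-assemble and expand well when floating. Give 24-well plates two hours in 1.6% Pluronic F-127 at room temperature, then two PBS washes. Seed roughly 30,000 cells per well in medium, and renew it every three days without discarding aggregates. If cells spread on the plastic, suspect the coating. Profile your steroids by passage three, as expansion fades afterwards.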